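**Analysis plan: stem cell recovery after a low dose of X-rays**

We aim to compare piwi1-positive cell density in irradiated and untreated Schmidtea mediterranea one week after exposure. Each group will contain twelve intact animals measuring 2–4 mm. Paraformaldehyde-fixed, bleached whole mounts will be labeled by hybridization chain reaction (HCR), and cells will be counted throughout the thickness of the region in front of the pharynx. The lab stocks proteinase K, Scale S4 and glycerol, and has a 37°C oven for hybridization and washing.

A cell too dim to detect would be scored as a cell lost, so three preparation choices govern this count. In small, bleached S. mediterranea, Scale S4 extinguishes HCR signal. Probe washes at 23°C give around threefold more piwi1 signal than standard 37°C washes. The depigmentation solution DEEP-Clear S1 makes labeling considerably brighter and more uniform at depth, so relying on proteinase K would forfeit signal, and combining the two brings no benefit. These effects are dependable in this preparation, although their mechanisms remain uncertain.

Both groups will be processed together as follows.

1. We will kill the animals in N-acetylcysteine, fix them in paraformaldehyde, reduce them with dithiothreitol and store them in methanol. They will then be rehydrated and bleached in formamide/peroxide.
2. They will spend 30 minutes in S1 at 37°C, with no digestion, and be washed in SSCT (5× saline-sodium citrate, 0.1% Triton X-100).
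3. Prehybridization will last 30 minutes and hybridization with 10 nM probes two hours, both at 37°C. Extending hybridization overnight gives no noticeable gain.
4. The samples will leave the oven for four 30-minute changes of HCR wash buffer at about 23°C.
5. After an SSCT rinse and equilibration in amplification buffer, they will receive 60 nM of each fluorescent hairpin overnight at room temperature.
6. We will wash in SSCT for more than an hour, post-fix for ten minutes in 4% paraformaldehyde, quench for ten minutes in 0.125 M glycine and wash once more.
7. We will mount in 80% glycerol. If acquisitions prove long, both groups will instead go into ProLong Glass, which hardens at a small cost in brightness.

Imaging settings will be held constant, with no-probe animals included and background taken from probed tissue that lacks piwi1. Since maximum projections can conceal a faint interior, we will count through individual planes and compare cells per unit volume, treating each animal as one replicate.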